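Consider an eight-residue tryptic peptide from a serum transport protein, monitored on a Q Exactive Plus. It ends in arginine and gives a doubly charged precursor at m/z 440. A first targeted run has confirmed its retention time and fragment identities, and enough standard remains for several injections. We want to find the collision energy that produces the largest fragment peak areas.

Convention centers the search on normalized energy 27, or 27 × (440 ÷ 500) × 0.9 ≈ 21, but that scaling ignores how easily this peptide breaks. Signal reflects fragments formed minus fragments destroyed. If a mobile proton allows nearly complete cleavage at low energy, additional energy mostly adds destruction, so signal falls. This likely explains why such peptides usually favor direct CE 10-12, an empirical range. Therefore, start at the instrument minimum of 10 and add 2 per injection until areas clearly shrink. A steadily falling curve places the best available setting at that limit.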